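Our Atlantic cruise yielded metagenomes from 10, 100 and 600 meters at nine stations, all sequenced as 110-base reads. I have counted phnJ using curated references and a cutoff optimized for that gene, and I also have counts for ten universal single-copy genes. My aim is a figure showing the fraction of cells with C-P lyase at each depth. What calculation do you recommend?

Plan on three curves. Curation and an optimized cutoff can still leave phnJ around ten times higher than an essential partner, rising with depth while the partner falls. Unrelated fragments probably contribute, although that remains unconfirmed.

1. Count phnI and phnM as well, checking their co-occurrence with phnJ and their copy numbers in reference genomes.

2. For each gene, compute hits ÷ length ÷ mean copies per carrier. Divide by the average hits ÷ length of your ten single-copy genes.

3. Look for partner ratios near one in each sample, judged against counting error and the scatter among those ten.

4. Compare best-hit taxa at each depth, and recompute from lineages that all subunits support.

5. Test surplus reads with stricter identity cutoffs and a general protein database. Removing false hits should draw the curves together.

6. State a depth trend only if all three curves share it.

If they stay apart, show them all and tentatively prefer the lower values with plausible taxonomy, noting that sparse references may miss deep-water carriers. Label the figure as genetic potential.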